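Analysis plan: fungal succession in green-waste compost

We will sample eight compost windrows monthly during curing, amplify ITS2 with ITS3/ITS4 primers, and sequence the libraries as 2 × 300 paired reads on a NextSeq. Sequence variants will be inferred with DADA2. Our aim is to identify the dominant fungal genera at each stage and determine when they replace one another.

Genus counts arise from read pairs that survive filtering and merging, and survival can depend on the fungus. In fITS7/ITS4 MiSeq data from ant fungus gardens, Trichoderma and Meyerozyma reads deteriorate abruptly partway along, and standard DADA2 processing can erase either genus even where it dominates. Cutting off the poor tails first raises Trichoderma merging from almost nothing to about four fifths of raw pairs. The extent of this bias is unsettled for compost and for our primers and instrument, so we will start with the same treatment and verify it.

1. All raw reads will pass through paired-end Trimmomatic with SLIDINGWINDOW:5:20 before any filtering.
2. We will remove primers, apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then denoise and merge.
3. Three libraries with the lowest raw-to-merged retention and one typical library will be processed with and without trimming, comparing genus counts and variant lengths. Genera that surge will mark losses in the standard workflow. If long variants disappear, we will first try gentler trimming.

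Succession will be described from the trimmed data.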